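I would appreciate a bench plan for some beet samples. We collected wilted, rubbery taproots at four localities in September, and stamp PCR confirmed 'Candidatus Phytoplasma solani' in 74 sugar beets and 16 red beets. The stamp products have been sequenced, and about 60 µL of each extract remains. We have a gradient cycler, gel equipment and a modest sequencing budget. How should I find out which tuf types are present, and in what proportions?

Plan on needing a second PCR system. The standard nested assay can fail in close to half of infected taproots, and your red beets may fare worse. Buy both sets of primers below, together with HpaII and TaiI.

First, amplify with Tuf1f/Tuf1r. Conditions borrowed from stamp PCR are a sensible start: 25 µL containing 20 ng DNA and each primer at 0.4 µM. Dilute the product 1:30, use 1 µL in the fTufAy/rTufAy round, and check on 1% agarose for a band near 940 bp.

Next comes the step that decides how complete your survey will be. Wherever that band is missing or very weak, return to the original extract and run fusAF1/tufBR1, followed by a semi-nested round with fusAF2/tufBR1. Do this before spending DNA on repeats or extracting again, as it is likely to recover most failures. Set annealing temperatures with a gradient on a known positive.

Digest all products separately with HpaII at 37°C and TaiI at 65°C, then resolve them on 8% polyacrylamide. Without TaiI you would score tuf-d as tuf-b, and tuf-d can be the majority type in sugar beet. Include tuf-a, tuf-b and tuf-d references made with each system, because the products differ in length.

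Spend the sequencing money on each multilocus genotype, a few random samples per locality, and separating tuf-b1 from tuf-b2. For that last purpose, favour tuf-b samples with stamp sequences in the nettle-associated tuf-a cluster. Trim longer sequences to the fTufAy/rTufAy region before aligning, and revisit any tuf-d call whose stamp genotype is not STOL.

Finally, state the number typed by each system, and keep roots that fail both as partial genotypes so that their diversity is counted.

Recovery is not well established across regions, and the switch has not been compared with diluting or cleaning extracts. Try the second system on a subset before adopting it alone.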